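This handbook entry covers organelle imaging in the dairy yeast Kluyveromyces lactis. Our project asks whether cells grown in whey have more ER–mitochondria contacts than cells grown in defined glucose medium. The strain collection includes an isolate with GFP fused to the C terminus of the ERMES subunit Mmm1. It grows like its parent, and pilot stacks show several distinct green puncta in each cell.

1. Build an endogenous C-terminal Mdm12 or Mdm34 fusion for counting. In Saccharomyces cerevisiae, tagged Mmm1 produces puncta without mitochondria or detectable partners in around a quarter of cells. Growth and mean counts can remain normal, so neither validates our isolate.
2. Include a mitochondrial matrix label and image entire cells at 0.2–0.3 µm intervals, because each punctum needs its own evidence of association.
3. Score association in single slices, since projections can superimpose distant objects. Allow adjacency, because ERMES lies on the surface. Puncta containing two subunits can provide a distance cutoff.
4. If the Mmm1 isolate must be used, discard unassociated puncta and preferably confirm the rest with another subunit. Its ER anchor means that clustering alone does not establish a contact.
5. Record the fractions of puncta discarded and cells affected in each medium. The evidence comes from one S. cerevisiae background, so the frequency in K. lactis must be measured.
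6. File the pilot counts as "Mmm1 foci," because one colour cannot establish mitochondrial association.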